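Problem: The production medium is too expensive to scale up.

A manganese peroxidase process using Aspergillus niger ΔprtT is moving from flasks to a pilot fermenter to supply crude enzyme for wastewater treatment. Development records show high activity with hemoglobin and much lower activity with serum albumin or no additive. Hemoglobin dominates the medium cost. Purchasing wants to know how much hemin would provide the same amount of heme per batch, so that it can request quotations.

Albumin is the only heme-free protein in these records. It usually gives a small gain, so its weak showing does not establish that hemoglobin works through heme. Soy or milk can replace hemoglobin even when prtT is deleted, whereas a heme-equivalent dose of hemin could forfeit the entire benefit.

Hold the order for one flask run. Autoclave soy protein and skim milk as 50 g/L stocks for 15 minutes, and bracket final doses of 5 and 7.5 g/L, respectively. Include filter-sterilized hemoglobin at equal protein levels and an additive-free control, with 5 g/L casamino acids in every flask. Published experience with hemin is mixed, so test it freshly made in your process, both alone and with protein.

Measure blank-corrected activity daily through day four. At each matched time and dose, calculate (candidate − control)/(hemoglobin − control). Request quotations for proteins scoring about one or above, and for hemin only if it adds activity.

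Allow for harder purification with soy or milk. Neither is suitable if the medium must be chemically defined.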